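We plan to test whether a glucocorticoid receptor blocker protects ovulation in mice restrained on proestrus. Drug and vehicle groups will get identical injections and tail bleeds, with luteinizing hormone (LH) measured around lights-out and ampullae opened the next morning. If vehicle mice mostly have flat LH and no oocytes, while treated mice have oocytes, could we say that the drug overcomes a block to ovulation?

Most people would ask about the stress of injection and bleeding, but your groups share that equally. My concern is the single late look at something in motion, because processes that differ early can look identical afterwards. Strong and weak T cell receptors, for instance, give different activation at four hours, yet can match overnight as the response levels off.

Likewise, a mouse that ovulated early and one that never ovulated can both have empty ampullae by morning. Some stressed mice with flat evening LH have oocytes further down, apparently released ahead of time. You might credit the drug with restoring ovulation in animals where it only preserved the timing.

Your result would show protection of normally timed ovulation, without establishing that the vehicle mice were blocked. In both groups, collect intact oviducts 16 to 17 hours after the expected peak, and tease them open completely whenever the ampulla is empty. Record each oocyte's position, then compare the numbers of mice with ampullary oocytes, downstream oocytes and none on either side.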